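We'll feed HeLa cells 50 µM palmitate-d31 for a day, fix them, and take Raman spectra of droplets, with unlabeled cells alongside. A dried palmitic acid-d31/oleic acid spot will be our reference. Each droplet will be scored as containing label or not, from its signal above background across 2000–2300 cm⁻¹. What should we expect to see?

Your reference shares the sample's label but may not share its packing, which can mislead whenever a conclusion rests on matching spectral shapes. Palmitate-loaded droplets have an ordered band that these fatty acid mixtures don't reproduce, probably because of incomplete mixing. Measuring order therefore calls for DPPC-d62/DOPC standards, with such droplets near pure DPPC-d62.

You, however, are asking only whether deuterium is there. A narrower or slightly shifted C–D band still lies well inside your window, where unlabeled cells have essentially no bands. The mismatch may well appear, but it can't turn a yes into a no.

Expect a clear band near 2100 cm⁻¹ in the fed cells' droplets and none in the controls. Use your fatty acid spot to locate the band, and score the droplets as planned.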